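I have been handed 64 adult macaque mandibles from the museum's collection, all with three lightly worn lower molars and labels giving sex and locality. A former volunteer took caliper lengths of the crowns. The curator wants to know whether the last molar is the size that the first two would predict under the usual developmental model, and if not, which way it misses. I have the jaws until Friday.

The inhibitory cascade predicts M3 = 2M2 − M1, but I have to decide what counts as size. Using the existing lengths would be quickest. However, an area ratio is a length ratio times a width ratio, and widths need not follow lengths along the jaw. The same tooth could exceed its predicted length and miss its predicted area. The model was framed in area, while length may be less tied genetically to body size. Neither is established as better, so I need both.

Before Friday, then, I will take replicate maximum mesiodistal lengths and buccolingual widths and multiply them for area. Irregular crowns can have outline areas too, though it is untested whether those resolve disagreements.

I will compare sexes and localities before pooling. Provided third molars always form in these animals, a ratio's coefficient of variation above about 15% would hint at mixing.

Then I will do the following twice, by length and by area, on identical jaws:

1. I will calculate each animal's D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. Positive means larger than predicted.
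2. I will regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.
3. Since points can sit near that line without varying along it, I will test Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2), allowing for measurement error. This takes at least 40–50 complete rows, so splitting the sexes may rule it out.

The curator will get a direction for each measure. I will write plain "larger" or "smaller" only if both intervals lie on the same side of zero. Otherwise I will examine width ratios before suggesting anything developmental. Evidence for reversal is narrow, and these macaques may show none. Running both is how I will find out.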